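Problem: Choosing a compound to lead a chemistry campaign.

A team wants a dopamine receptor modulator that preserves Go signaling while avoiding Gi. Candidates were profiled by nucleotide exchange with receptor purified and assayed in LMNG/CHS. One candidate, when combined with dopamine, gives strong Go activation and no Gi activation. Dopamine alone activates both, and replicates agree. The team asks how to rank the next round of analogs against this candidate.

Verify the missing Gi response in lipid before ranking anything against it. Detergent can remove a single coupling while other responses stay intact, so the campaign could end up optimizing a property that exists only in micelles. Move the same receptor preparation into bicelles and test both G proteins with vehicle, dopamine, candidate and the pair, using the bicelle vehicle as baseline. If Gi activation returns, reselect the lead and rank analogs in lipid. If it stays absent there and in cells, keep the candidate as your benchmark.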